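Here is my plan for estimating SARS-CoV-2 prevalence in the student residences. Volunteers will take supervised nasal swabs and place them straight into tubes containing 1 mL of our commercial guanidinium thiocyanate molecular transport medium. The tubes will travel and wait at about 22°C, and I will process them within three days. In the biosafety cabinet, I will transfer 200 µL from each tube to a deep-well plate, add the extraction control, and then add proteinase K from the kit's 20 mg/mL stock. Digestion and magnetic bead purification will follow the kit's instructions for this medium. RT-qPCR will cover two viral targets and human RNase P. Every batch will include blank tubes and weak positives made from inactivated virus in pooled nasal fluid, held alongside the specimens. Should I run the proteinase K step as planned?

Guanidinium thiocyanate unfolds proteins, so it is reasonable to wonder whether an enzyme can work in your transport medium. Proteinase K is unusually tolerant of denaturants, however, and is routinely used in guanidinium lysis mixtures, where unfolding makes its substrates easier to cut. Its activity does depend on the final concentration, but you are following instructions written for this medium, so the volumes and incubation already allow for that.

The three days at 22°C come before digestion, which means the RNA needs other protection while it waits. The medium provides that by suppressing nucleases from the moment the swab goes in, and three days is ordinarily well within the range of such products. Your extraction control also enters an already denaturing mixture, so adding it before the protease should not expose it to appreciable degradation.

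Could poor digestion lose you weak infections while the controls still passed? That would be a concern if your positives were clean RNA in buffer, which needs no freeing from virus particles or mucus. Yours contain virus in nasal fluid, at a low level, and wait alongside the specimens, so a meaningful loss during storage or extraction should show in them too. A pool cannot represent every unusually thick specimen, but the extraction control reports on recovery and inhibition in each well, and RNase P shows whether human material was collected. Adding the enzyme is one more chance for carryover between wells, though a small one with ordinary technique, and your blanks monitor it.

Dropping the step could leave more protein and mucus to clump the beads, while diluting the medium to help the enzyme could upset the binding conditions. Either change would take you away from a supported protocol and need its own validation, with no identified problem to solve.

Yes, run the proteinase K step as planned. I am confident in the chemistry, and the controls you already have are well placed to reveal a bad batch.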